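A coatings chemist would naturally assume that a few heating cycles will equilibrate a dry latex film with water. Yet calorimetry then underestimates bound water, and misses the fraction that freezes. That fraction appears after about a week of soaking, probably because entry is slow. Any gradual process can vanish from a measurement made on a convenient schedule.

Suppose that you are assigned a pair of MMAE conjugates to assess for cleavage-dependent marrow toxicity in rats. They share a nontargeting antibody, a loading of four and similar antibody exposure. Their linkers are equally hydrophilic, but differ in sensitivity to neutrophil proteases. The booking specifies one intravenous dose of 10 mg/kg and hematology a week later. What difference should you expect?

The booking allows only enough time for a prompt response, so a gradual one will read as nothing. Marrow exposed once is like the briefly wetted film, and the gap between conjugates is its missing signal. Expect little or no difference, even if cleavage matters.

On present, limited evidence, hydrophobicity governs the acute injury, while protease sensitivity causes a delayed, cumulative one. Postponing the bleed is therefore no substitute for repeating the dose. Amend the booking as follows.

1. Allocate five or six rats to each conjugate and to vehicle.
2. Give 10 mg/kg intravenously on days 1, 8, 15 and 22.
3. Count neutrophils and reticulocytes before dosing on days 8 and 22, and on day 28 or 29. If early counts are normal, continue at the same dose.
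4. Necropsy on day 29, and grade myeloid and erythroid cellularity in sternum and femur.
5. Judge cleavage by the difference between conjugates on days 22 to 29.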